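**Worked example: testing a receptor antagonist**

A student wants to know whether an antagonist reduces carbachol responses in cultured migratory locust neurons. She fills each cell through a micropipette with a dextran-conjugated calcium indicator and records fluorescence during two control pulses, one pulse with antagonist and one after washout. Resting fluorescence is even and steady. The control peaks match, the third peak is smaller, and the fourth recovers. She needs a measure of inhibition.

The ordinary ΔF/F analysis is appropriate. Cultured locust neurons cause difficulty when they are bath-loaded with certain AM ester dyes, which they rapidly move into internal compartments and expel. Such experiments are best begun with Cal-520 AM and an ionophore check. Here, however, the indicator entered through a pipette and is attached to a dextran, which keeps it in the cytosol. The steady baseline and recovered response agree with this, so she has no reason to change dyes.

She should subtract the background from every frame, take the mean pretreatment fluorescence as F₀, and calculate ΔF/F = (F − F₀)/F₀. The amplitude of each response is its peak minus the value just before that pulse. Percentage inhibition is then 100 × (1 − amplitude with antagonist/mean control amplitude).

She should calculate this for each neuron, summarize it across independent cultures, and report the washout amplitude beside it. The smaller third peak can be read as reversible inhibition of the calcium response.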